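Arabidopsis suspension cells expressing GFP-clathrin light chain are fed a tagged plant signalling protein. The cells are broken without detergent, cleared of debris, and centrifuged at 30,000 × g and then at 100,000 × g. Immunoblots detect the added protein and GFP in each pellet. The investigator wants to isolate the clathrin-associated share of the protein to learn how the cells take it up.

These are plant cells, whose vesicles uncoat gradually, so clathrin labels early endosomes as well as small vesicles. Coated-vesicle diameter therefore cannot tell us where to look.

Write the cargo in either pellet as T = A + U, where A is associated with bait-bearing compartments and U is everything else. A crude blot measures T. Two pellets can have equal T, and plenty of bait, while differing greatly in A.

Anti-GFP beads recover a proportion f of the labelled compartments. After background subtraction, eluted cargo is approximately E = fA. If the pellet contains bait B, eluted bait is approximately G = fB. Thus E measures usable yield, while E/G ≈ A/B measures loading.

Larger compartments sediment sooner. If they carry most of the associated cargo, A is greatest at 30,000 × g, making that pellet the primary one to immunopurify.

Resuspend both pellets without detergent, capture separately, and compare E and E/G from equal cell masses. Support for the prediction is qualitative and confined to infected leaves, so let this comparison decide for cultured cells.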